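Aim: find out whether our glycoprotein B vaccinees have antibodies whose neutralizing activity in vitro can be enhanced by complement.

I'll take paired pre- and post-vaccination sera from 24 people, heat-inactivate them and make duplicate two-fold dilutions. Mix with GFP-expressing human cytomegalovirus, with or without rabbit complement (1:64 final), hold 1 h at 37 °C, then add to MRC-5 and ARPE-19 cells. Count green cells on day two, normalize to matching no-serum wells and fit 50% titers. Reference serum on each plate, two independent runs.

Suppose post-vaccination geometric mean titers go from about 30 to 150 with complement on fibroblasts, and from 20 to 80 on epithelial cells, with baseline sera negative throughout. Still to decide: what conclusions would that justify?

The interpretation depends on whether rabbit complement could reduce green cell counts without help from vaccine-induced antibody. Rabbit serum can inhibit virus directly or harm cells, but at 1:64 such effects should be small, and normalizing to no-serum wells containing the same complement removes them. Natural human antibodies reacting with rabbit proteins or virion components would also be present before vaccination, yet baseline sera remain negative with complement. Heat inactivation removes the donors' own complement activity while largely sparing IgG, and applies equally to both arms. None of these plausibly produces a four- to fivefold shift confined to post-vaccination sera.

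The species mismatch is the other consideration. Human IgG activates rabbit complement effectively, and human complement regulators carried on the virion may restrain it less well than they restrain human complement. The enhancement could therefore be appreciably smaller with a human source. That would matter for a claim about potency in people, but the stated aim is whether these antibodies can be enhanced by complement in vitro, which rabbit complement tests directly.

The result would justify concluding that vaccination induced antibodies whose neutralization of this virus strain is enhanced by rabbit complement, about fivefold on MRC-5 fibroblasts and fourfold on ARPE-19 epithelial cells, with modest activity in its absence. Both shifts span at least two dilution steps, although the small difference between them does not establish a cell-type effect. The plan can proceed as written, with the complement source and concentration reported. The size of the effect with human complement, and any contribution to protection, are separate questions.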